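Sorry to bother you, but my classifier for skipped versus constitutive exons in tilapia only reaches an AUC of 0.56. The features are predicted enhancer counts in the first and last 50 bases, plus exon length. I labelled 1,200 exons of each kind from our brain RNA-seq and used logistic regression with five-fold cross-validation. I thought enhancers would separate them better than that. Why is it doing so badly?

Most likely nothing is broken, and enhancer counts just carry little information about skipping. Constitutive exons need enhancers too, the average difference between the classes is small, and predicted motifs match often by chance. An AUC of 0.56 is believable for those features.

The biggest omission is splice site strength. Add donor and acceptor scores from MaxEntScan, or from weight matrices trained on tilapia junctions, followed by polypyrimidine tract strength, log lengths of the flanking introns, GC content, silencer density and whether exon length is divisible by three. Intronic conservation across fish is also useful if you have alignments. Enhancers can compensate for weak sites, so include an interaction between the two.

Next I would suspect the labels. An exon can look constitutive because coverage was low, or skipped because of one stray read. Require at least 20 informative junction reads, and compare inclusion of 10 to 90% against inclusion above 98%, consistently across replicates. Match the classes for expression, and use public data to remove constitutive exons that are skipped in other tissues.

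The encoding may also cost you something. Your windows overlap in exons under 100 bases, so use the fraction of bases covered by motifs, counting each once, and fit length with a spline. Analyse microexons of about 27 bases or less separately, since they are prominent in brain and rely heavily on intronic signals.

The quickest check is to fit splice site scores alone, then repeat on the strictly labelled subset. A gain at the first step points to missing features, and a further gain points to noisy labels. If both stay near chance, check strand and coordinates by confirming AG and GT around the exons.

Keep each gene within one fold, and report what enhancers add over that baseline. If they add nothing, try regularised regression on all 4-mers or 5-mers, which will show whether your motif list is missing real signal. If you used the zebrafish RESCUE-ESE list, also try the human one. The zebrafish hexamers are mostly C-rich and A-poor, unlike many verified enhancers, so some may be prediction artefacts.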